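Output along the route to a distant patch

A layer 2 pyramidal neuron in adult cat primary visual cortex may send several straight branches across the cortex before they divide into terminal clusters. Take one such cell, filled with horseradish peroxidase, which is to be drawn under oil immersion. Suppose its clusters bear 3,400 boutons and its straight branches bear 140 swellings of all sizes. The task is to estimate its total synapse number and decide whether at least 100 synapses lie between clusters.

The customary conversion, one synapse per swelling, overestimates output between clusters about twofold. Almost every cluster bouton in these neurons is synaptic, but only about half the swellings on linking branches are. The remainder contain mitochondria and no vesicles, a difference the light microscope cannot resolve.

Keep two tallies at 100×, including the very small swellings. Multiply the cluster tally by about 1 and the linking tally by factors from 0.4 to 1. Here the linking branches contribute 56 to 140 synapses, and the whole axon about 3,456 to 3,540. The total scarcely moves, but the threshold of 100 falls inside the linking range.

A conclusion that changes within the range calls for serial electron microscopy. Re-section samples of both compartments at 60 nm and score each mapped swelling for vesicles and a postsynaptic density, keeping results separate by size and myelination. Expect an estimate near 70 linking synapses. Report about 3,500 overall, and conclude that the branches fall short of 100 if the measured fractions bear that expectation out.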